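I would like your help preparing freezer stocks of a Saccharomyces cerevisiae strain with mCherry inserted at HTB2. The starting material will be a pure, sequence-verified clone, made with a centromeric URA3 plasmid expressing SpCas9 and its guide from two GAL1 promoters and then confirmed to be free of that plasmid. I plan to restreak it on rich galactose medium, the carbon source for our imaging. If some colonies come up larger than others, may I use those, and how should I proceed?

Yes, a large, well-isolated colony is a good choice here.

Size matters on the original selective galactose plate after transformation with a plasmid like yours. At that stage, recombination between the two GAL1 promoters can delete Cas9 while sparing the marker, giving large colonies that are rarely edited. That is when you should pick small ones.

Your streak will come from a pure, verified clone that has already lost the plasmid. The insertion is in the chromosome and passes to the daughter cells, so large colonies will carry it like the rest. There is no editing plasmid left to rearrange and no mixture of edited and unedited transformants to sort through. Modest size differences on a streak commonly come from crowding.

1. Streak the clone for single colonies on your rich galactose medium. Make sure it supplies uracil, as ordinary rich medium does, since you are no longer selecting for the plasmid.

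2. Incubate at 30°C for two to three days, or until separate colonies are easy to lift.

3. Choose a healthy colony of normal appearance, well away from its neighbours. There is no benefit in hunting for a tiny one.

4. Inoculate 5 mL of rich liquid medium and shake overnight at 30°C.

5. Look at a drop under the microscope for normal budding cells and the absence of contamination. Nuclear red fluorescence is a convenient routine identity check for this histone fusion.

6. Mix equal volumes of culture and sterile 30% glycerol, giving 15% glycerol, and divide the mixture among cryovials.

7. Label the vials with the strain, genotype and date, and store them at −80°C. Keep one as a master stock and use another for daily work.

8. After a few days, streak a scraping from one vial to confirm that it revives.

Go ahead and make your stocks from one of the large colonies.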